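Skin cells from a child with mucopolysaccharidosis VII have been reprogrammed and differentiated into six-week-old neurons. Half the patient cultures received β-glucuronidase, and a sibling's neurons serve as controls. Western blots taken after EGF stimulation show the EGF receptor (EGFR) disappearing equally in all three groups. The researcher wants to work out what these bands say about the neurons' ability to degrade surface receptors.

In a simple model, fraction lost = fraction internalized × fraction of that delivered to lysosomes × fraction of that digested. Each factor can differ between receptors, so normal EGFR loss cannot establish another receptor's fate or its response to enzyme.

It follows that you must measure another route. In all three neuronal groups, also stimulate the raft-dependent coxsackievirus and adenovirus receptor (CAR) with recombinant canine adenovirus type 2 fiber knob. Compare actin-normalized bands with baseline. CAR persistence that enzyme reverses would reveal a treatable, cargo-selective defect, although entry route remains an unproven explanation.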